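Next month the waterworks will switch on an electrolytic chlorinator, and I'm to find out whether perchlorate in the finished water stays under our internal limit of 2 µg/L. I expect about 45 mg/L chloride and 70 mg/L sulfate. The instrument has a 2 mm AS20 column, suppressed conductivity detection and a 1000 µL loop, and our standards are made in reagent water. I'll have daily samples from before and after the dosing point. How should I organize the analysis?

Every number will come from a small perchlorate peak riding on the tail of the major anions, compared with a standard that contains none of them. In water like ours, the matrix makes that comparison read low. At 1000 µL, the area loss can be 30–45% near 1 µg/L and 10–20% near 5 µg/L. Daily results could agree beautifully and still clear the chlorinator wrongly. Subtracting the upstream reading wouldn't restore the missing response.

Other labs' experience is mixed, so my priority is to test our own setup.

First, I'll inject finished water, finished water spiked with 2 µg/L, and a 2 µg/L standard, three times each at 1000 µL. I'll calculate recovery as 100 × (spiked − unspiked response) / standard response. A result of 85–115% lets me proceed without correction.

Second, if it misses that window, I'll fit a 500 µL loop, recalibrate and spike again. I should then be able to quantify from about 1.5 µg/L.

Third, if that isn't enough, I'll use barium/silver/hydrogen cartridges, with added calcium chloride unless I know the sample's calcium. Each new cartridge gets a 15 mL water rinse while upside down. I'll load it vertically at 2 mL/min or slower and throw away the first 6 mL. The blank, a standard and the spiked water go through the same procedure.

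Fourth, treated samples will run on 2 mm AG20/AS20 columns at 30 °C, with 35 mmol/L KOH at 0.25 mL/min, a 22 mA suppressor current, 750 µL injections and 30 minute runs. Standards will span 1.5–15 µg/L. If resolution drops below 1.3, I'll put more of the original sample through a new cartridge.

Finally, I'll rerun close results rather than dividing by recovery. I'll report against 2 µg/L once it is within calibration and recovers acceptably, and otherwise arrange heart-cutting or mass spectrometric analysis.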